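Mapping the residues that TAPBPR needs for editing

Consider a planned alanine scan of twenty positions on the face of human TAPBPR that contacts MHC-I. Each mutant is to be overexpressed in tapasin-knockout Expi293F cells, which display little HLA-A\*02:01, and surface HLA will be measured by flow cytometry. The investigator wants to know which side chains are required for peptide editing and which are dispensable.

The usual approach is to mutate full-length TAPBPR and treat restored surface HLA as evidence that editing survives. Its flaw is that overexpressed intracellular TAPBPR rescues effectively even with the TN6 mutation, which disrupts binding to folded MHC-I. An essential side chain could therefore appear dispensable.

The decisive step is to change the construct. Fuse the TAPBPR luminal domain to the HLA-G transmembrane domain and make all twenty substitutions in this chimera. It reaches the cell surface, and with these cells and this allotype, its wild-type form rescues while its TN6 form does not.

Transfect the panel in parallel with empty vector, wild-type chimera and TN6 chimera. After 24 hours, stain for surface HLA-A\*02:01 and convert the fluorescence readings as follows:

Relative rescue = (mutant − vector)/(wild type − vector).

Wild type scores one by definition, and TN6 should fall near zero. Measure total and surface TAPBPR as well. A mutant that is scarcely made can score low regardless of its activity, whereas a low score with normal expression marks a candidate editing residue.

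Rescue is still indirect, and its absence does not prove inactivity. The chicken chimera, for example, fails to rescue this allotype although purified chicken TAPBPR catalyzes exchange. Purify the ectodomains of the candidates and of wild type, and prepare HLA-A\*02:01 with a moderately stable placeholder peptide that exchanges little by itself. Add fluorescent peptide and follow loading by polarization at several TAPBPR concentrations. Fit each trace to a single exponential, plot apparent rate against concentration, and compare each mutant's slope with that of wild type.

Assign a residue a role in editing when its substitution lowers rescue by a well-expressed chimera and also lowers the exchange slope.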